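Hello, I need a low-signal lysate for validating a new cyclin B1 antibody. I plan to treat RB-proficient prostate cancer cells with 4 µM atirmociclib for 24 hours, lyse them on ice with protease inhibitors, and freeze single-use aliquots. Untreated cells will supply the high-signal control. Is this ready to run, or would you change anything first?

Degradation is the common fear, but cold lysis, inhibitors and aliquots address it. I'd question relying on one generous dose to push a signal down. Drugs can catch their target's relatives, some of which work in the opposite direction. Aminooxyacetate, intended to cut bacterial sulfide production, can increase the gas, probably by disabling similar enzymes that consume it.

For you, those relatives are other CDKs. Cells held in G2/M contain abundant cyclin B1, so you might reject a good antibody for detecting real protein.

Run a pilot first. Atirmociclib's suppression can partly reverse at 4 µM, probably as its selectivity runs out. Check its constants for CDK1 and CDK2, dilute twofold down to about 125 nM, and measure DNA content, treating RB-deficient cells in parallel. Make your batch at a dose that gives strong G1 accumulation and barely affects the RB-deficient cells.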